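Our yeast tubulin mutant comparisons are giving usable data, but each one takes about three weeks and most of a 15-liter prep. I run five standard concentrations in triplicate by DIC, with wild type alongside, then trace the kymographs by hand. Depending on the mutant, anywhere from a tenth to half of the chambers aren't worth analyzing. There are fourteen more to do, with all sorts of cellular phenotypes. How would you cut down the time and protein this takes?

I'd scout each mutant first, then choose its concentrations. Your losses vary by mutant, which suggests the standard five often fall outside the usable range, with stabilizing mutants nucleating everywhere and destabilizing ones barely growing.

- Spend half a day trying roughly 0.3, 1 and 2 times your usual midpoint, judging by eye. Start lower for mutants with long, stable microtubules in cells, extending well below where wild type grows, and higher for those with short ones. If a stabilizing mutant has no usable window, a 1:1 blend with wild type may work. Compare it with wild type at matched totals and report the rates as the blend's.
- Run four concentrations within each window on two separate days. If the window doesn't overlap wild type's, compare slopes of growth rate against concentration. Save the third replicate for noisy results and mutants you'll make claims about.
- Test three or four mutants per session against a shared wild type. Collect one full wild type curve per prep, then a single reference concentration each day.
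- Use narrow chambers of about 5 µL and single-use aliquots, and abandon bad chambers in the first few minutes. Check axoneme or seed density before adding tubulin.
- Batch the kymographs in Fiji and try automated edge tracking, validated against data you've already traced. If DIC contrast defeats it, interference reflection microscopy is label-free and usually easier to track.

Pilot this on a finished mutant by reanalyzing a subset of its data to see whether the conclusions hold. Then total the protein the shorter design needs and scale the cultures to that, growing the next batch while you image.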